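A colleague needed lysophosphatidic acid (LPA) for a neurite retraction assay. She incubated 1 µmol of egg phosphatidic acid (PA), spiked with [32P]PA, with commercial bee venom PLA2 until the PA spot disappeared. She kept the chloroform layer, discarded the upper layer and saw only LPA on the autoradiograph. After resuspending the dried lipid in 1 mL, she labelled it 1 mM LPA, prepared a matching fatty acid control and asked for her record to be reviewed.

A phosphate label follows a lipid only while the phosphate remains attached. Commercial bee venom PLA2 can dephosphorylate some LPA, probably through a contaminant. Any monoglyceride formed would be in her tube, unlabelled, while its radioactivity went out with the upper layer. Her film therefore cannot justify either the concentration or the choice of control.

She should first recalculate the amount from recovered LPA counts divided by the PA's decay-corrected specific activity, which remains valid for surviving LPA. Next she should run the stock in hexane/diethyl ether/acetic acid (60:40:1) beside monoglyceride, diglyceride and fatty acid standards, and stain with primuline. If monoglyceride appears, the LPA needs preparative TLC and another stained plate before it reaches the neurons.

The side reaction is documented only qualitatively, so she should also repeat a small digest with a no-enzyme control, saving both layers. After removing aqueous LPA with butanol, she can divide the phosphate counts above control by the input to obtain the fraction dephosphorylated. Meanwhile, the tube should read "crude LPA with fatty acid and possibly monoglyceride."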